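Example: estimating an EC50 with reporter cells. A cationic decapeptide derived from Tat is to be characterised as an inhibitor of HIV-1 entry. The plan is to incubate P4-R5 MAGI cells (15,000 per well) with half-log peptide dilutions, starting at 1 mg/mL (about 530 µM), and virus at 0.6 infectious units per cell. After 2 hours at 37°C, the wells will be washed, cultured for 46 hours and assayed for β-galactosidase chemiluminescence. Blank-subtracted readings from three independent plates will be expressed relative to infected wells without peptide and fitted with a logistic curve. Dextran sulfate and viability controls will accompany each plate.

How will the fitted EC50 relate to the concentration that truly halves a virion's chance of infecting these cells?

A reporter assay assumes that the inhibitor is in excess and that signal is proportional to successful entries. A large inoculum could in principle consume the peptide, but even 10 µM in roughly 100 µL supplies about 6 × 10¹⁴ molecules. Against 9,000 infectious units, even with thousands of defective particles for each, depletion by virus is negligible.

Proportionality holds best when cells rarely receive two viruses. At 0.6 units per cell, Poisson statistics give 45% infected cells. If each infected cell gives the same signal however many proviruses it carries, halving the signal requires lowering the multiplicity to about 0.26, which is 57% inhibition per virion. That raises the EC50 about 1.35-fold for a Hill slope of one, and less for steeper curves. If additional proviruses add signal, the bias shrinks further.

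The peptide could also enter cells and interfere with Tat-dependent reporter activation. However, washing, endosomal trapping and proteolysis should leave little active peptide by the time proviruses are expressed, and the viability controls cover toxicity.

The fitted EC50 should therefore be close to the true per-virion value, at most roughly a third higher from multiple infection. That is small beside the threefold dilution steps, so the plan gives a sound estimate.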